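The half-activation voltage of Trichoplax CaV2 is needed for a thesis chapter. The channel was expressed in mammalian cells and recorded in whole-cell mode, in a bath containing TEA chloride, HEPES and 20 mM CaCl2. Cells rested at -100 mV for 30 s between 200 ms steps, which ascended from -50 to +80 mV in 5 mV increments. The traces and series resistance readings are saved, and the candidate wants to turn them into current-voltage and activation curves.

Peak current is approximately I = N × P(V) × g × (V - Vrev), where N is the number of available channels, P is their peak open probability, g is the single-channel conductance and Vrev is the apparent reversal potential. An ascending series reveals P(V) provided that N is the same before each sweep.

That assumption is unsafe when Trichoplax CaV2 carries Ba2+. Those currents shrink from pulse to pulse despite long rests, and they need 50 ms at -200 mV before every step. Here, however, the charge carrier is Ca2+, and this channel's Ca2+ currents are stable at 30 s intervals. N can be treated as constant, so the existing recordings suit the ordinary analysis.

1. Check that leak and series resistance stayed steady in each cell. Multiply peak current by uncompensated series resistance to confirm that voltage error is small, since the equation needs the true membrane voltage.
2. Subtract leak and measure the peak in each sweep, which isolates I.
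3. Plot I against V. In 20 mM Ca2+, expect the largest inward current at roughly +20 mV.
4. Extrapolate the nearly linear limb beyond that maximum to zero current. Because P has almost leveled off there, the intercept estimates Vrev.
5. Divide out the driving force using G = I / (V - Vrev). Omit points close to Vrev, where the small denominator magnifies noise.
6. Divide G by its maximum. The constant factors N and g cancel, leaving relative open probability.
7. Fit G/Gmax = 1 / (1 + exp((Vhalf - V)/k)), where Vhalf is the half-activation voltage and k is the slope factor.
8. Average the fitted values across cells, and report their spread along with the bath composition and sweep interval.

The resulting Vhalf, likely to be around +5 mV, can go into the chapter without any correction for pulse order.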